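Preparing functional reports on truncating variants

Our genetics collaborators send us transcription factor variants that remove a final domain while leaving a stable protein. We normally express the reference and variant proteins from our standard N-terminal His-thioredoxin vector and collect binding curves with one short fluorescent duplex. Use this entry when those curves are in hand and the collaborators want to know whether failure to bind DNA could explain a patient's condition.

Do not report loss of binding from the standard pair alone. The patient's protein has no tag. Ours may obstruct a surface that the reference can do without but the variant relies on, making the missing domain look indispensable. Steps 2 and 3 are the ones most likely to change the report.

1. Look for predicted DNA-binding residues along the full sequence, not forgetting its ends. Reclone if the tag lies beside them, because that is where it could interfere.

2. Take the tag off both proteins, saving some of each fusion for comparison. Remove the protease, loose tag and uncleaved protein so that they cannot affect the curves. If the tag will not come off, build both proteins with it at the opposite end too. Testing only the reference misses interference specific to the variant.

3. Collect replicate curves with 20, 40 and 60 bp probes at about 1 nM. Keep the recognition site, GC content and buffer consistent. Extra length allows additional contacts and helps expose dye effects, so a variant that looks normal on one probe may look defective on another.

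4. Record the variant's KD divided by the reference KD for each condition. Divide the tagged value of this ratio by the untagged value. A result further from one than replicate error allows shows that tagging changes the apparent defect. In that case, report the untagged ratio.

5. For cell assays, use an antibody that recognizes both untagged proteins, or test each with both tag positions. Normal abundance and nuclear localization do not show that a binding surface is free.

6. Determine whether the variant still oligomerizes. It could lose dimerization yet keep much of its DNA binding, which would suggest a different disease mechanism.

7. Write "abolishes binding" only when this holds for all constructs and probes, and "reduces binding" for a partial defect. If only one fusion was tested, name it and state that a tag effect has not been excluded. We have no good estimate of how often such effects occur, so check each new protein.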